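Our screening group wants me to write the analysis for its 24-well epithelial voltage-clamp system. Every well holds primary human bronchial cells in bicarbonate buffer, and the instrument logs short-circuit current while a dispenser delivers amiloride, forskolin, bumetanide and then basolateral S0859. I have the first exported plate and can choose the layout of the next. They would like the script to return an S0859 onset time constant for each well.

The dispenser's timestamp is a tempting place to start each fit, but these cells should behave as they do in a conventional chamber. S0859 first nudges their current upward, even with CFTR blocked. CaCCinh-A01 inhibits that bump, which points to calcium-activated chloride channels. Since the fall after bumetanide is modest, even a small bump could give every well a false lag and a wrong time constant.

First, I need control wells for every culture condition. They will get amiloride, CFTRinh-172, forskolin and bumetanide, followed by S0859 or vehicle. I will record the bump's height, its duration and where the current ends up. If drug and vehicle match, no correction is needed.

Second, I will find the lowest apical CaCCinh-A01 dose and preincubation time that eliminate the bump. The compound can also inhibit CFTR, so the forskolin response must stay intact. If I cannot meet both requirements, it stays off the plate.

Third, test wells must reach a steady level after bumetanide before S0859 is dispensed. A closing dose of CFTRinh-172 will mark zero CFTR current.

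Fourth, the script will fit I(t) = I∞ + A·exp(−t/τ), with final level I∞ and amplitude A. It will begin after mixing where the bump is suppressed, and otherwise after the duration seen in the controls. I will allow subtraction of the baseline-corrected control only when that control comes back to baseline. In some preparations S0859 lowers current without CFTR, and subtracting would cancel true inhibition. Even a permitted subtraction is approximate, because blocking CFTR alters the chloride driving force.

Finally, the script will check that τ agrees across later windows and between methods. Wells where the bump covers most of the fall get plateau inhibition only. I will label τ as apparent because it includes drug access. These corrections have not been validated for kinetics, so the checks will go out with every report.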